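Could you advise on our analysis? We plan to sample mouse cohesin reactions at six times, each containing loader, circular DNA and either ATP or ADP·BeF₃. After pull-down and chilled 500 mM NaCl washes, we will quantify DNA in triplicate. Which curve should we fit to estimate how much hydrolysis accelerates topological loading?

Before choosing a curve, consider whether your signal appears before the process ends. If so, you will count starts as finishes. A restored Leishmania gene, for instance, can yield RNA inside sand flies without detectable protein, for reasons still unknown.

Your retained DNA may likewise precede ring entry, inflating the analog rate and understating what hydrolysis contributes. Fission yeast cohesin and loader encircle DNA without hydrolysis, in an intermediate that neither chilled salt nor linearization distinguishes from loading. Mouse proteins may too.

Add an incubation of the washed beads in nucleotide-free 500–750 mM NaCl. Start from 32°C for 60 minutes, which strips the yeast intermediate but spares loaded rings, and adjust the duration, looking for the analog signal to level off while the ATP signal persists. Treat every time point identically, and fit only the DNA that remains.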